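A bigger peptide database looks certain to identify more spectra. In fact, doubtful predicted sequences can outscore true ones of equal mass and take their matches. Deleting the errors afterwards restores nothing, so filtering must precede the search.

In antibiotic-producing E. coli, adding a sugar pathway can slash output. Nobody knows why, but removing native routes that drain the sugar precursor helps greatly. The common pattern is that performance depends on which rivals remain.

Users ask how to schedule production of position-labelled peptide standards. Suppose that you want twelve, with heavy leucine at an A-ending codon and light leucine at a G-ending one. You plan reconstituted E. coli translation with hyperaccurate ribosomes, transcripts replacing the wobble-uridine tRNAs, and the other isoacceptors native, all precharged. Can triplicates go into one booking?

This plan leaves unequal claimants to one position, and the weaker will be underrepresented in every replicate. Like false database entries or native drains, native tRNAs can take what was meant for your transcript. Light leucine then enters the heavy position, and averaging won't repair the standards.

Allow time first to transcribe every competing isoacceptor, because a matched set splits codons more cleanly. Keep the hyperaccurate ribosomes, but note that they stop third-position G:A mismatches while passing C:A. Then book a pilot with one reporter per codon and about 5 µM of each tRNA, equally charged with distinct isotopologues, omitting free leucine and its synthetase. Book triplicates once the overlap-corrected shares meet your purity requirement.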